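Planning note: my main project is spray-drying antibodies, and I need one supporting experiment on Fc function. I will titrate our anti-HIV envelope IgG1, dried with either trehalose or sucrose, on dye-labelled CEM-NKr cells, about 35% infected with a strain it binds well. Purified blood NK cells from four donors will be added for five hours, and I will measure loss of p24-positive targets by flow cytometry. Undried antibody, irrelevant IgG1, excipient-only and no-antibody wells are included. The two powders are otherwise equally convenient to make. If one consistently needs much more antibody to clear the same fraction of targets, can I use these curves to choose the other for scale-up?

The antibody is first dried and reconstituted, and some may be lost to the collector or to insoluble material. Powders can also hold different amounts of water. If doses were calculated from powder mass, a difference in antibody content could therefore pass for a difference in potency. Dosing by measured soluble protein removes that ambiguity.

The sugars accompany the antibody into the wells, but they are greatly diluted, and the excipient-only wells will show any effect on the cells. Soluble aggregates go along too, and can engage CD16 more avidly than monomer, so a damaged preparation could look unusually potent. The undried antibody provides the reference for this, since drying should at best preserve activity.

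In the wells, envelope shed from infected cells can coat uninfected CD4-positive neighbours and draw some antibodies onto them. This distorts assays that count total killing, but the readout here follows the p24-positive population, and both powders contain the same antibody facing the same targets. Five hours is too short for blocked viral spread to explain much of the loss. The dye separates targets from effectors, purified NK cells leave few monocytes to complicate the signal, and the irrelevant IgG1 and no-antibody wells account for background killing. Donors will differ in potency, but each donor tests both powders.

A shifted curve could reflect damage to either antigen binding or the Fc region, and this assay cannot say which. That limits the mechanistic claim without affecting the choice, because either defect makes a worse product and no manufacturing advantage weighs on the other side.

A large shift that is consistent across donors is therefore a sound basis for scaling up the more potent powder. The risk of choosing wrongly is small, provided doses are based on reconstituted protein and the chosen powder tracks the undried antibody without markedly outperforming it.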